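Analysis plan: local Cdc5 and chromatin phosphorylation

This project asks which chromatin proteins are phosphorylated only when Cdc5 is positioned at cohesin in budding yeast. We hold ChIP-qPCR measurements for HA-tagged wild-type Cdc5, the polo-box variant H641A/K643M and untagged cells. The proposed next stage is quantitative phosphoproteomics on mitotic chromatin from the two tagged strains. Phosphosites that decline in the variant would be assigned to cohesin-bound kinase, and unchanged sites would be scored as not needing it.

Choice of comparison. The main contrast must use a strain in which Cdc5 has actually left cohesin. H641A/K643M disables the phosphate pincer but leaves around half to two-thirds of the kinase signal in place. That could sustain local phosphorylation and cause true targets to be scored as independent. We will therefore use W517F/V518A/L530A, which disrupts the peptide-binding cleft and nearly abolishes recruitment. W517F/H641A/K643M is the alternative. The pincer-only strain will count as a partial loss of function and will support no negative conclusions.

Cultures. Tagged alleles will be driven by the native promoter. A repressible wild-type gene will supply the growth function that the triple cleft mutant lacks. After G1 arrest and about 30 minutes of repression, cells will proceed to a G2/M arrest in repressing medium.

Checks before mass spectrometry. Part of each culture will go to ChIP at several arm cohesin sites, which report Cdc5 better than centromeres do. From ChIP/input, we will calculate:

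Retained fraction = (mutant − untagged)/(wild type − untagged).

Cleft-mutant samples will advance only if this is near zero and their Cdc5 abundance matches wild type. We will measure it directly because the anticipated effect sizes have limited replication behind them.

Partner control. Cleft substitutions may impair folding and will affect docking on other partners. We will therefore also profile cells with normal Cdc5 in which Scc1 serines 183, 194, 195, 219 and 220 are all replaced by alanine. ChIP must show that this Scc1 remains on chromosomes while Cdc5 is lost. A Cdk-consensus mutant is unsuitable because it still recruits the kinase.

Interpretation. Phosphosites reduced in both the cleft and Scc1 mutants will be called candidate targets of cohesin-bound Cdc5, even if the pincer mutant leaves them unchanged. Sites that persist will not automatically be attributed to soluble kinase, because subtelomeric Cdc5 remains in the triple cleft mutant.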